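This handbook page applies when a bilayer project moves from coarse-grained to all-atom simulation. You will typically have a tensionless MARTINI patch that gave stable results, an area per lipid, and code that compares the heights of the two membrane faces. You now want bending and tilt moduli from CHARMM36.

People usually reuse the box, but DPPC leaflets decouple at qd ≈ 0.82 nm⁻¹ in CHARMM36, against 1.1 in MARTINI, leaving fewer usable wavevectors.

1. Require four or more distinct nonzero magnitudes of q = (2π/L)√(i² + j²) below 0.9qd, for box side L and integers i and j, because you will fit three parameters.
2. Use about 1,800 DPPC lipids and budget a microsecond or more to approach 5% precision, because long waves relax slowly.
3. Fit qd alongside both moduli and recount, because this guidance rests on DPPC alone.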